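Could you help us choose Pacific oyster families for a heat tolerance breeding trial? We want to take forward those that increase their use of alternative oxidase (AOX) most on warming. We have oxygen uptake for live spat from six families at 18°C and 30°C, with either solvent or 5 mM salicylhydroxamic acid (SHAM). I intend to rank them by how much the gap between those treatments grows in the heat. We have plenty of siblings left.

Please postpone the ranking. At that dose, SHAM alone can raise an unstressed animal's oxygen uptake as much as roughly threefold, and cyanide (KCN) alone can also stimulate it. Stress may remove or invert the effect, so your winners could simply be the families most stimulated at 18°C. Findings differ between labs, so check your cool-water data for a rise, remembering that a flat response can hide opposing effects.

1. Use siblings to find the lowest SHAM dose that maximally reduces uptake in KCN, testing each dose alone too.
2. Run vehicle, SHAM, KCN and the combination for every family and temperature, with about ten spat each. Include treatment blanks and equalize solvent, pH and duration.
3. Compute apparent AOX capacity as rate(KCN) − rate(KCN + SHAM), listing the residual separately.
4. Rank families on the warming-induced change in capacity, with confidence intervals, adjusting for mass and date.

This ranks capacity, and actual use would require oxygen isotope discrimination. Before committing broodstock, confirm with a second AOX inhibitor and test whether capacity predicts heat survival.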